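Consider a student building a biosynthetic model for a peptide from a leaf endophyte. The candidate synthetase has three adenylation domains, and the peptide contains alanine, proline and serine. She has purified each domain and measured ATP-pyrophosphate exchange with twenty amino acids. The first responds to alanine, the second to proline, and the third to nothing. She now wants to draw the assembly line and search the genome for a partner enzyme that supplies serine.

The search is premature. Exchange requires adenylation to run backwards, so a working domain can appear silent. She should first rescreen the whole panel by hydroxylamine trapping, which needs only the forward reaction. This means incubating the third domain overnight with each amino acid, ATP, magnesium and 150 mM hydroxylamine, adding acidic ferric chloride, and reading at 540 nm against no-enzyme blanks. Before a hit enters her model, she should confirm carrier loading by intact mass, limiting amino acid and ATP to about two equivalents, since multiple attachments can hide the single-residue shift.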